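What a treatment does depends on how long its recipient has known it, and familiarity often blunts the response. Put people through a stressful mock interview, and many dwell on it afterwards. Repeat it weeks later, and that extra brooding can disappear, although their pulses still climb. Lost novelty is one possible reason.

Continuous exposure can behave similarly. Female fruit flies held in winter conditions have largely shut down yolk production by three weeks. Several weeks on, many carry yolk again, in the same cold, probably because the arrest has weakened. Neither case lets you read acute sensitivity from a late response.

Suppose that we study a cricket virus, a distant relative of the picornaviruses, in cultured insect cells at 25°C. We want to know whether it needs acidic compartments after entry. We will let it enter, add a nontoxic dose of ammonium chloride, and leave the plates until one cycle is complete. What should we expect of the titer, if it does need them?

You want to say that it must fall, and it may. But by the time the virus is multiplying fastest, these cells will be our returning interviewees, or our long-chilled flies. The titer could be nearly normal, and we could overlook a sensitive stage.

That happens with one picornavirus. Ammonium chloride present throughout barely changes final yield, but first added during exponential growth it sharply reduces titer and RNA. Nobody has established why, and for our insect virus it is only a suspicion.

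To settle it, measure this virus's own growth curve and start the drug in separate cultures at close intervals before, during and after the rise. Match medium changes and harvest together. A hidden window should appear as stronger inhibition after a later start. Before attributing that to pH, measure vesicle acidity and repeat the timing with bafilomycin, which works differently.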